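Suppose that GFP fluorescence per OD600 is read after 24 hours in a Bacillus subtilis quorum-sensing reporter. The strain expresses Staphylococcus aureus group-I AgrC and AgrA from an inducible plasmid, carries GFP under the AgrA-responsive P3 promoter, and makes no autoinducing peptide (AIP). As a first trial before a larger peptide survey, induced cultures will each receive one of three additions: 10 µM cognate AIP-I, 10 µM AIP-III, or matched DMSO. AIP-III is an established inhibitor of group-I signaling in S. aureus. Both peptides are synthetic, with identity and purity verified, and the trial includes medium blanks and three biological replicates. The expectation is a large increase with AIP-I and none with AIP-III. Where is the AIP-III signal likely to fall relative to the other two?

The strain makes no AIP, so DMSO defines basal P3 activity, and AIP-I should raise the signal well above it. Verified peptides make contamination an unlikely explanation for any response, while matched solvent, blanks and OD normalization address background and differences in cell density.

The prediction for AIP-III depends on what inhibition means. In S. aureus, it competes with AIP-I for AgrC-I and lowers signaling. That shows that it binds and activates the receptor less effectively than AIP-I, but does not show that its efficacy is zero. A weak partial agonist would also inhibit. Here there is no AIP-I to displace, so the trial measures only what AIP-III does by itself.

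A neutral antagonist would leave the signal at the DMSO level, and an inverse agonist could lower it. However, AIP-III closely resembles the cognate peptide: their rings, CDFLL and CDFIM, share three residues and end in two hydrophobic ones. Some residual ability to favor the active receptor is therefore plausible, particularly in a foreign membrane that may alter the balance between receptor states.

This reporter would tend to magnify such activity. At 10 µM, a peptide that inhibits at nanomolar concentrations should occupy essentially every receptor. Induced plasmid expression supplies AgrC and AgrA independently of the native feedback loop, in which inhibition also keeps both proteins scarce. With both abundant, weak activity per receptor could generate enough phosphorylated AgrA to drive P3 strongly. Stable GFP then accumulates for 24 hours, while the AIP-I response is capped by promoter capacity, compressing the difference between strong and weak agonists.

The size of this effect remains unmeasured, but these conditions favor activation. The AIP-III signal is likely to lie clearly above DMSO and may approach AIP-I, so the established inhibitor would read as an agonist in this reporter.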